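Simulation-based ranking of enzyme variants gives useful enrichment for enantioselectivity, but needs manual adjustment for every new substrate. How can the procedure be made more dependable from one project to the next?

I'd standardise how the procedure is calibrated and tested, since one set of cutoffs is unlikely to transfer between substrates. Start by listing the manual adjustments from past projects, then turn the recurring ones into scripted rules.

- Define reactive geometry from the mechanism. Derive distances, angles and required catalytic hydrogen bonds from a QM transition state model, once per reaction class. Smooth scoring functions are less brittle than hard cutoffs.

- Automate preparation. Keep the force field, charge method and protonation rules fixed, and check atom selections, stereochemical labels and poorly parameterised torsions for each ligand.

- Sample binding modes deliberately. A reasonable start is three to five distinct poses per stereochemical pathway, with five to ten short replicas each. More replicas of one pose won't reveal a missing one.

- Calibrate on a small measured panel. Use 10 to 20 variants spanning the selectivity range, including the parent and some failures. Convert ee or E into free energy differences, and fit only one or two parameters.

- Test transfer honestly. Hold out whole substrates, freeze the settings before predicting, and compare hit rates with docking alone and random selection. Keep a change only if it helps across the archived projects.

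- Flag unreliable predictions. Bootstrap over replicas and vary the cutoffs slightly. Require a minimum reactive population too, because a ratio of two tiny counts can look spectacular for a dead enzyme. Also flag bulky or conjugating groups on the reacting atoms, as in diaryl epoxides. Selectivity may then depend on clashes and orbital overlap that arise only in the transition state, so check even converged counts against the panel before rejecting variants.

If the calibration panel shows no correlation, stop adjusting thresholds and change the model. Simulating an intermediate or restrained transition state model is the cheapest next step, while comparing the competing transition states in a large DFT cluster model or by QM/MM is better when electronic effects differ between pathways. Reserve that for a shortlist, after checking it on known variants of both preferences. Once you have around a hundred consistent measurements, try a simple regression combining sequence and simulation features. With a fast assay, using simulations just to choose library positions may be more economical.

Plan on two experimental rounds, with a stability filter and a few diverse, lower-ranked variants in the first, so you learn what the ranking misses.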